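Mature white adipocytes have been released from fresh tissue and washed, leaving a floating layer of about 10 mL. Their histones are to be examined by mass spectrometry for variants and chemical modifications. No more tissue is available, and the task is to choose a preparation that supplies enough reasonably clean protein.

The spectrometer sees only histones that survive preparation, and overall recovery is the product of the recoveries at every stage. Each stage must therefore remove enough contamination to justify its losses.

Apply that test to the customary first stage, nuclear isolation. It removes fat, but oil floats off an acidic homogenate too. It removes cytoplasm, but a cell that is more than 95% lipid probably has little cytoplasmic protein, and most nonbasic protein is insoluble in acid. Meanwhile, it can reduce the final yield two- to threefold, by an amount that varies among samples. **It follows that intact adipocytes should go directly into acid**, unless a nuclear fraction is itself required.

The remaining steps come from tracking where the histones are.

1. Leftover medium dilutes the extractant, so drain it before adding 0.33 M H₂SO₄. Begin with a volume equal to the cell layer. Since oil does not mix with the acid, final concentration = 0.33 M × acid volume / total aqueous volume.
2. The acid must reach the chromatin, so make five Dounce passes without delay.
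3. The fat is now free, so float it at 250 × g for 10 minutes and draw it off.
4. Some histone may have dissolved while some remains in the pellet. Recombine the pellet and aqueous liquid in a clean tube.
5. Extraction takes time, so turn the tube slowly for 2 hours at 4°C.
6. The histones are now in solution. Sediment the debris at 100,000 × g for 60 minutes at 4°C and collect protein from the supernatant with 25% trichloroacetic acid.

Expect on the order of 100 µg, most of it histone. The acid volume has not been optimized, and frozen tissue, intact tissue and brown fat remain untested. To settle the volume, split a sample and immunoblot each extract beside whole cells for H3 and H2B, loading the same cell equivalents throughout.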